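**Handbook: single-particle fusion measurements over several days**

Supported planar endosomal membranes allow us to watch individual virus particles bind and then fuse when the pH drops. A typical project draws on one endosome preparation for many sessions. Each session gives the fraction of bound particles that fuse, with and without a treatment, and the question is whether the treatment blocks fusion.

A hasty result could report blocked fusion when the real cause was frozen endosomes. After storage at −80 °C, they can give misshapen membranes that bind virus well but permit no fusion.

1. Hold the preparation at 4 °C from the outset, because detecting freezing damage cannot undo it.
2. Use it within two weeks, allowing for roughly 25% less fusion. That estimate is tentative and may vary between viruses.
3. Require a smooth membrane and fusion in a vehicle control at every session, since binding reveals nothing about this damage.
4. Judge treatments against that session's control, so that aging does not resemble inhibition.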